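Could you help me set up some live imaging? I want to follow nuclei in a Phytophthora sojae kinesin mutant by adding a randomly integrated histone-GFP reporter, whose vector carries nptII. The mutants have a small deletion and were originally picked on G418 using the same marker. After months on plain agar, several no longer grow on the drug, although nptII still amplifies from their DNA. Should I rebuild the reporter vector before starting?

You can probably keep your vector, because fresh nptII can confer resistance even when the resident copy is fully silent. Genomic PCR therefore cannot choose your recipient.

Plate the mutants on 50 μg/ml G418 beside wild type and a resistant line. Reject even faint growers, since incomplete silencing yields many colonies without your reporter. Next, require undetectable nptII transcript by RT-PCR, with actin and resistant-line controls. Evidence for reuse is limited, so confirm that protoplasts given no plasmid regenerate well without G418 and form nothing with it. Then introduce the reporter and select at that concentration.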